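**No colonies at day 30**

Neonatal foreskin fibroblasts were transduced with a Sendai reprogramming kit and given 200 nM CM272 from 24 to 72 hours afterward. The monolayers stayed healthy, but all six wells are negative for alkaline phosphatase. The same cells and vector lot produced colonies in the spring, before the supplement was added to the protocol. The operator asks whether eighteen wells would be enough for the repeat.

Repeat at the original scale without CM272. Eighteen treated wells could be just as empty, because this combination can prevent reprogramming completely. The likely explanation is that the drug activates interferon response genes, which shut down Sendai RNA replication and with it the supply of factors. To keep the supplement, change to episomal plasmids or inducible lentivirus, where it raises yield about threefold. The evidence is limited and the cause unconfirmed. You can check by comparing a few treated and vehicle wells during week one, looking for declining vector RNA despite good viability.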